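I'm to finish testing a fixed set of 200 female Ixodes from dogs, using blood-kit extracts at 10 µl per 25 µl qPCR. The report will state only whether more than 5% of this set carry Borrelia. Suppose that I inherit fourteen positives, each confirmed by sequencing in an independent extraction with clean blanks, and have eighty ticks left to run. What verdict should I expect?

Contamination is the obvious worry, but the independent confirmations deal with that. What catches my eye is the generous template volume, since substances carried in with a sample can silence the reaction meant to detect it. Extracts from ticks found on animals, flat or fed, can fail outright for one target while amplifying another. Labs report differing experiences, so for a prevalence estimate I would use 2 µl and verify it by counting spike failures in dozens of extracts.

Some of my eighty may well be inhibited. But inhibition can only hide positives, and it would have to keep my total at ten or fewer to change this verdict. Fourteen out of 200 is already 7%, even if every remaining well stays blank. I'll finish at 10 µl with the usual controls, and report that the set exceeds 5%.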